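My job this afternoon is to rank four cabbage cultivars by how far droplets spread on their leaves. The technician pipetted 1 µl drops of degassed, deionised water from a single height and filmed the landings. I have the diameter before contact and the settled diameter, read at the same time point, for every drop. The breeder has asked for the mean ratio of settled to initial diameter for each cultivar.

I would hesitate over this ratio if the drops contained surfactant, because pipetting can then trap bubbles that swell the initial diameter and depress the score. These are all degassed pure water, with nothing to stabilise a bubble, and only the leaf changes between groups. The imaged diameter is therefore a sound measure of the liquid. I will calculate β = D/D₀ for each drop, dividing settled by initial diameter, average by cultivar, and send the breeder the ranking with confidence intervals.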